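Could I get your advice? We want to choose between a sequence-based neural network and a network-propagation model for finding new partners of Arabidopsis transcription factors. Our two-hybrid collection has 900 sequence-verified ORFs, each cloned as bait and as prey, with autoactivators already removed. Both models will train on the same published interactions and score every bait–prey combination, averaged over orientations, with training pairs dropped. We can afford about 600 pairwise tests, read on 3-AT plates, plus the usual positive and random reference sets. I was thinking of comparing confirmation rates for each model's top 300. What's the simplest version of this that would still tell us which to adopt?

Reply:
What is the easiest way for a model to get a high confirmation rate here? Transcription factors often bind another copy of themselves, whereas two picked at random seldom bind each other. Simply predicting homodimers could therefore do very well. Your design allows that, because all 900 ORFs appear on both sides of the matrix and only the training pairs are dropped.

Fresh testing offers no protection, since those interactions are real and would pass your assay controls. The risk is that you adopt a good homodimer predictor that is poor at finding different partners. The two abilities need separate scores, and your choice should rest on the second. Whether either model leans towards self-pairs depends on how it was built, and you can count them in each top 300 before plating anything.

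The simplest version is to mask the diagonal for both models, rerank the unordered pairs and take a new top 300 from each. Test these with your reference sets, running shared pairs once and crediting both models. Choose the one with clearly more confirmations. You can expect to resolve a gap of about ten percentage points, so if they finish close, take whichever is easier to run.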